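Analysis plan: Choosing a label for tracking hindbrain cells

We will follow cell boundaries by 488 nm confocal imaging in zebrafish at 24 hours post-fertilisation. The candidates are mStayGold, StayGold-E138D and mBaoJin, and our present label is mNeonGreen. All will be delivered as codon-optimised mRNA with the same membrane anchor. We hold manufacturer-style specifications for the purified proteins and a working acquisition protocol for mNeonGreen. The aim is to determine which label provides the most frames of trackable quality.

Recording length will be compared at equal starting signal, so each label's power must be established first. A shared power would flatter dim labels, which would appear durable while giving poorer images. Nor will we derive powers from the specifications, because they overpredict signal in embryos and can leave power twofold too low even after a safety allowance.

Provisionally, mStayGold will receive the present power, E138D twice that power, and mBaoJin an increase to be determined. We expect none to be brighter than mNeonGreen and all to fade more slowly. These expectations rest on one instrument, with thinner evidence for bleaching than for brightness, so we will measure both.

1. One-cell embryos will receive about 40 pg of green mRNA and 40 pg of identically anchored mScarlet3 mRNA as an injection reference.
2. We will acquire three fields from each of about 20 embryos per label, holding all settings constant.
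3. Laser-off background will be removed from both channels. Mean green divided by mean red will be averaged to give one value per embryo.
4. Labels will be compared by a Kruskal–Wallis test followed by Dunn's tests. Relative brightness, B, will be the candidate's mean ratio over that of mNeonGreen, or 1 where no difference is detectable.
5. Working power will be the present power divided by B. We will confirm that excitation is below saturation and that our customary raw signal and boundary clarity are restored.
6. Each label will be recorded for several hundred frames, in triplicate, at several powers including its working power. We will log power after the objective and fix the scanned area, since quartering it quadruples average irradiance.
7. Curves will be normalised to their first frame. At matched initial signal, we will count frames until intensity crosses a tracking threshold chosen beforehand.

If the candidates perform similarly, we will adopt mStayGold, which should need the least light. A change of stage, temperature or fusion, or a move to stable lines, will require recalibration.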